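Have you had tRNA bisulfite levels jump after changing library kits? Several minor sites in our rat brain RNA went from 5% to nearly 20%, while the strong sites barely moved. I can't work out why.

I have no bench experience of my own, but that pattern most likely means more unconverted RNA is reaching your reads. An extra 15% background takes a 5% site to about 19%, but a 90% site only to 91.5%. Even with unchanged bisulfite chemistry, a new kit can favour intact, structured molecules that escaped conversion.

Check your existing reads first. If normally unmethylated cytosines also rose, especially in stems, and retained Cs cluster on the same reads, conversion is the likely cause. Try discarding reads with three or more retained Cs outside known sites. For the next prep, denature thoroughly and use three cycles of 70°C for 5 minutes and 60°C for an hour, accepting some extra fragmentation.

If background is flat, suspect a different reverse transcriptase or added demethylation step. Either can recover heavily modified molecules that previously dropped out, so the higher value could be real. Look for improved readthrough, and be wary of position 32, where m3C can mimic m5C. If any sites are at 20, 20a or 20b, check whether your reference pools genes with C and T there. The new enzyme may read a modified U (probably acp3U) as C, which would also show in the T-encoding genes' reads without bisulfite. Finally, changed read lengths or trimming can misassign reads between related tRNAs, so reanalyse both sets at matched lengths.

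To settle it, split one converted RNA sample between both kits, including an unmodified tRNA transcript spiked in before conversion. If it stays unresolved, check those sites by targeted bisulfite amplicon sequencing, and avoid comparing levels across kits.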